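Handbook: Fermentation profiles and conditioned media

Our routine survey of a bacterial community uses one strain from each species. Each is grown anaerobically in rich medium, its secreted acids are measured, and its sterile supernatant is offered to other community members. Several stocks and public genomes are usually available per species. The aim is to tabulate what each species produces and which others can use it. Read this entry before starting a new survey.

Establish that the pathways work in your exact strain. Defaulting to the type strain can erase a product: Gardnerella vaginalis ATCC 14018 has a nonsense mutation in its pyruvate formate-lyase gene and makes no detectable formate. UPII 315-A, like its relatives, secretes formate that another vaginal anaerobe can consume.

1. List the enzymes for each product and compare their genes across the species, so that you know what is typical.
2. Examine each candidate's reading frames for early stops, frameshifts and truncations. Homology searches and species-level tables can conceal these defects.
3. Assay triplicate cultures at about 48 hours, subtracting matched sterile medium. This is the decisive check, because growth does not demonstrate secretion.
4. If formate is low, try roughly 10 and 100 mM pyruvate, which often raises it. Monitor growth, since some isolates are inhibited.
5. Check formate's source with 1 mM sodium hypophosphite, which inhibits pyruvate formate-lyase. Expect most production to stop.
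6. Scale up a correctly identified producer, considering type status last. Test more strains before generalizing yields, because one isolate cannot show their range.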